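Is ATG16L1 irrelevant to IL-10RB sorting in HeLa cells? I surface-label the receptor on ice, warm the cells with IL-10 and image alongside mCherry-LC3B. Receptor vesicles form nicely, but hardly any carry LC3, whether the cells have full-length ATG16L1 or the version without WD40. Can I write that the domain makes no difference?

Not yet. Ligand alone leaves both genotypes near background, probably because the receptor meets LC3 only briefly. Incubate with bafilomycin A1 first, starting at 75–100 nM for one to two hours. Keep it present during cold labelling and 30 minutes of warming with 50 ng/ml IL-10, then compare the fraction of receptor vesicles bearing LC3. Expect full-length cells to rise above the deletion. Bafilomycin abolishes some WD40-dependent LC3 responses, but it reveals this one. The timing is not well established, so adjust it using those two lines.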